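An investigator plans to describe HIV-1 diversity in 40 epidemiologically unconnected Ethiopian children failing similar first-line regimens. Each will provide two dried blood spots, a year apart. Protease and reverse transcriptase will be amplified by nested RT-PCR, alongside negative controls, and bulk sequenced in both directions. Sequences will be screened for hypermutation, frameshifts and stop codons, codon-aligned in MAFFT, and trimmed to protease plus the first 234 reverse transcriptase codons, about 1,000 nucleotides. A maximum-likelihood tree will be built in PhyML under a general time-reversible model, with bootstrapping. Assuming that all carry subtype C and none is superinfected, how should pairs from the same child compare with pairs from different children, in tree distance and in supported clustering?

A maximum-likelihood tree groups sequences by shared substitutions, and bootstrapping measures how consistently the sites support each group. Bulk sequencing gives a consensus of each child's virus, which changes slowly in protease and reverse transcriptase. Samples taken a year apart should differ by roughly 1% or less, sometimes 2% under drug selection. Unconnected subtype C infections have diverged for decades and typically differ by roughly 5–8%.

Similar regimens could select the same resistance mutations in different children, so might convergence draw them together? It would have to outweigh the roughly 50–80 nucleotide differences separating their viruses. Shared resistance usually involves only a handful of positions, enough to alter branch lengths slightly but too few to break up true pairs.

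Each child's two sequences should therefore be sister tips on short branches, usually with bootstrap support above about 90%. Distances between children should be several times greater, and the deeper groupings mostly weakly supported. The tree should show about 40 tight pairs on a largely star-like subtype C background.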